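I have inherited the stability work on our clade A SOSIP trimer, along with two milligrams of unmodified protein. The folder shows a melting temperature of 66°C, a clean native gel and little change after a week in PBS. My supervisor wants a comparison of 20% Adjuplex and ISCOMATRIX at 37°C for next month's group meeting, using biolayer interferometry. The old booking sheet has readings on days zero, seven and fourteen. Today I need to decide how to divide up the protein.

Most of my Adjuplex aliquots belong in the first three days. This carbomer-lecithin adjuvant can take unfixed Env to undetectable binding in that time, and neither 66°C nor the PBS record rules that out. With ISCOMATRIX, I expect something like half at one week. The old schedule could show me only that the Adjuplex sample was already gone.

I will pull samples at 0, 2, 6, 12, 24, 48 and 72 hours, carrying both adjuvants and a PBS control on to day seven. Late samples get the smallest workable dilution and a matching adjuvant blank.

I need PGT145 for the quaternary apex, VRC01 for the CD4-binding site on monomer or trimer, and an antibody that sees only open forms. I expect the first two to collapse together, which suggests general degradation, though the mechanism is unknown. Their ratio would hide that. Each gets its own calculation, 100 × response at time t / untreated starting response, within the linear range. The open-form response stays raw. Since it may never rise even as trimer disappears, every time point also goes on a native gel.

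I will reserve protein in case decay is too quick. We could change adjuvant, or I could treat 0.5 mg/mL trimer with 5 mM glutaraldehyde for five minutes at room temperature and quench with 50 mM glycine, pH 7.5. I would remove open forms by antibody affinity and finish with size exclusion. The fixative needs titrating against the panel because it can reduce apex binding.

Then I would rerun fixed and unfixed protein together, since a raised melting point cannot substitute for that test. If the fixed sample keeps binding in Adjuplex, simple sensor interference becomes unlikely.

My slides should say that these expectations come from few trimers, and that fast loss in vitro does not establish a poor vaccine.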